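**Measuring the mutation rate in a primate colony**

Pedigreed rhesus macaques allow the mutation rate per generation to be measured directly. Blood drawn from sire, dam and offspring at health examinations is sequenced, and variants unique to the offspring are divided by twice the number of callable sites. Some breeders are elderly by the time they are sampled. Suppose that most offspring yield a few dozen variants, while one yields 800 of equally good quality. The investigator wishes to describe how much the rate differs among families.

That division assumes that a breeder's blood still contains every allele it transmitted. If a blood cell acquires a deletion and its descendants take over, one haplotype drops out of the sample. Offspring carrying that haplotype then show hundreds of apparently new variants, all of excellent quality because they are true heterozygotes.

Before calculating a rate, therefore, map the 800 positions. Real hypermutation is dispersed, whereas allele loss produces a block on one chromosome. Within any block, compare the sire's and dam's ratios of heterozygous to homozygous sites with those of other colony members. Inbreeding also creates homozygous stretches, so look in the homozygous parent for a trickle of reads bearing the offspring's alleles, including at filtered sites. Little is known about how often this happens in macaques, but heterozygous genotypes in a second tissue will confirm an individual case.

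Remove an affected block from both the count and the callable sites. If the rate then suits the parents' ages, the family offers no evidence of faster mutation. Estimate variation among families without that trio.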